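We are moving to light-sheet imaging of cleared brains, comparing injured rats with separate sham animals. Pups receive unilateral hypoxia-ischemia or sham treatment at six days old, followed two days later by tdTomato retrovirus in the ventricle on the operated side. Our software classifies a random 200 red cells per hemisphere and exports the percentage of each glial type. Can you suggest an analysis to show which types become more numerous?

The standard analysis compares those percentages directly, but sampling a fixed number hides the total. Expect that total to be lower after injury, probably because fewer dividing progenitors remain to take up virus, even while stem cells expand. Have the software count every red cell within the same anatomical boundaries. Multiply each animal's total by its glial fractions, then compare those counts between groups, showing the percentages alongside. Image a few brains first, since the size of the shortfall is poorly established and injured hemispheres might not supply your 200 cells.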